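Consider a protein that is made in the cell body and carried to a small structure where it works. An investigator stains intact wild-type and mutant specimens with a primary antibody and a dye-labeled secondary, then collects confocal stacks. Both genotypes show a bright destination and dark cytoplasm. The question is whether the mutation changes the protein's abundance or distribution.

Each image records local concentration. Approximately, signal equals gC + B, where g is detection gain, C is concentration and B is background.

Protein accumulates at the destination, so C can remain high there despite reduced delivery. In transit, C is small. If wild-type gC is already buried in background noise, any smaller mutant value is buried too. Matching images therefore follow even from severe depletion.

It follows that gain must be chosen for the faintest relevant compartment. Apply biotinylated secondary, then avidin-biotin-peroxidase complex, then fluorescent tyramide, washing between them. Each antibody recruits several enzymes, and each enzyme deposits many dyes.

Gain now depends on development, so adjust antibody dilution and time until wild-type cytoplasm clears background without plateauing, and treat all genotypes identically. B also rises, which requires no-primary and target-deficient controls. Proportionality no longer holds, so report relative differences and assess the destination separately with a conjugated secondary.

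Experimental support is limited and qualitative. Compare both methods for each target, and skip amplification if ordinary staining shows every relevant pool.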